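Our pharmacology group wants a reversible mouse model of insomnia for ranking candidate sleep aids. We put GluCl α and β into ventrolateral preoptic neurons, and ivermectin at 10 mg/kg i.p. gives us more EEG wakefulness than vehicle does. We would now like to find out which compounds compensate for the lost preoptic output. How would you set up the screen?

Before screening, establish what is keeping your mice awake. Your ivermectin dose can promote waking and suppress NREM and REM sleep in animals with no functional channel. A vehicle comparison leaves that effect in, so you might rank compounds by how well they counteract ivermectin. For now, the model says nothing about preoptic output.

Make a matched cohort with the β subunit alone. Take a day of baseline EEG/EMG, inject 5 mg/kg, and record for two days or more. Accept the dose only if no state shifts and the confidence intervals rule out changes that would matter to your screen. Confirm electrophysiologically that it inhibits two-subunit cells. Expect little room below it, since 2.5 mg/kg may leave sleep untouched even with the complete channel. This range is not well established across cell types.

Next, subtract the controls' drug-versus-vehicle change from the two-subunit change. Start screening only if sleep loss remains. Include ivermectin-treated β-only mice with each compound, because a dose that spares ordinary sleep could still alter the response to a sedative.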